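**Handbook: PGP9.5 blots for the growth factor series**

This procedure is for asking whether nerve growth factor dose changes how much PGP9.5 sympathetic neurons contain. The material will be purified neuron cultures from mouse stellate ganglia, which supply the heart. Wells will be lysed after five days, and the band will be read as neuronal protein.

1. Note what the sample contains. In mouse heart homogenates, cardiomyocytes supply most PGP9.5 (UCHL1), so the band cannot simply be assigned to nerves. These purified cultures contain no muscle or other bulk tissue and need no myocyte co-stain.
2. Load equal protein within the linear detection range, so that intensity follows abundance.
3. Run all doses together and normalize to a total protein stain, which corrects for uneven loading and transfer.
4. Compare doses across independent preparations to capture biological variation, and report the band as neuronal PGP9.5.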